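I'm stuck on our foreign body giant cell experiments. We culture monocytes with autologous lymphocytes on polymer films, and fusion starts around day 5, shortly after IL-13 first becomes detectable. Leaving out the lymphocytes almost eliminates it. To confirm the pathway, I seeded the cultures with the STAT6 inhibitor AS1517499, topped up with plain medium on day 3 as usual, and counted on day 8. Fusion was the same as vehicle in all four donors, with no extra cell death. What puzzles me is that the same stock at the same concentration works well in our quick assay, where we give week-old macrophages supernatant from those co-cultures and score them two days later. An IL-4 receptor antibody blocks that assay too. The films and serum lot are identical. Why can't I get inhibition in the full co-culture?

My best bet is timing, most likely because too little active inhibitor remains when the signal arrives. You add it on day 0, dilute it on day 3, and need it to work from about day 5 to day 8. An equal-volume top-up alone halves the concentration, and breakdown, metabolism or uptake into the film could lower it further. In your quick assay, fresh drug meets the cytokine immediately and only has to last two days.

I'd leave the cultures drug-free until day 3 or 4, then add fresh inhibitor at the full concentration to the existing medium and renew it every 24 to 48 hours. Repeated dosing from day 0 may not be equivalent, since early exposure might let the cells adapt or change how the monocytes mature. For renewals, use partial medium changes, return any removed lymphocytes, and handle vehicle wells identically, since changing medium also removes IL-13. Keep DMSO at or below 0.1% and recheck viability, as repeated dosing may be more toxic.

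In the same donors, compare your original schedule, late dosing, the two combined, vehicle, and the IL-4 receptor antibody from day 4 with an isotype control. The antibody should target IL-4Rα to cover both IL-4 and IL-13. Take spare wells on day 6 for phospho-STAT6 staining or a target transcript such as CCL17 or ALOX15.

If late and combined dosing both block fusion, the problem was probably fading drug activity. If late dosing works but combined dosing fails, suspect an effect of early exposure. If only the antibody works and STAT6 remains active, continuous cytokine delivery from adjacent lymphocytes is probably overcoming partial inhibition, so try a short dose range and rely on the antibody if toxicity limits you. If drug and antibody both suppress STAT6 but fusion continues, the lymphocytes probably supply another signal that the supernatant assay misses. Separating them with a 0.4 µm insert would then test for contact dependence, provided you confirm that IL-13 is still made.

For a quick check on drug loss, incubate inhibitor in complete medium on a film for five days with the usual top-up, then compare it with fresh drug in your two-day assay, matching the supernatant dose. Also measure IL-13 in the treated co-cultures, because STAT6 inhibition could reduce fusion by lowering lymphocyte cytokine production as well as by acting on macrophages.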